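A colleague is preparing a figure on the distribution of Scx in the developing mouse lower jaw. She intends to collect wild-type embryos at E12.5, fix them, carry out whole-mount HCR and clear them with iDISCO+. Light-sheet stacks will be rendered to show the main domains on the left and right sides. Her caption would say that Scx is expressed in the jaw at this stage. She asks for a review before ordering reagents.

This plan is sound. Whole mounts mislead when they are used to date the start of facial Scx: the E11.5 jaw looks empty, although unfixed, fresh-frozen sections imaged by confocal reveal weak facial expression at that age. An onset claim would therefore need sections.

Her embryos, however, are E12.5, when standard whole mounts readily detect jaw Scx, and her caption says only that it is there. Earlier expression cannot undermine that statement, and an intact jaw suits a three-dimensional figure. She should order the reagents and proceed as written.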